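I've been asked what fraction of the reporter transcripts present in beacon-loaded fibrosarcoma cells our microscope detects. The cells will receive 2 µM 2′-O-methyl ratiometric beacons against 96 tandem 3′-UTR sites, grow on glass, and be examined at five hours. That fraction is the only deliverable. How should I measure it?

Dilution by cell division is the obvious worry, but five hours is within the counting window. More interesting is that the probe touches its target in living cells, where reporters can alter their subjects. A tagged fragment of a yeast prion protein, for instance, can erase a mutation's effect on aggregate size.

At this dose, beacons raise mRNA and protein in these cells by 24 hours, probably through stabilisation, and might have started by five. But that misleads only someone claiming an undisturbed expression level. My denominator is whatever RNA the loaded cells contain, extra copies included.

So the standard comparison will do. I'll fix at five hours, run single-molecule FISH against the coding region, find spots independently in each channel in three dimensions, and report matched spots divided by FISH spots.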